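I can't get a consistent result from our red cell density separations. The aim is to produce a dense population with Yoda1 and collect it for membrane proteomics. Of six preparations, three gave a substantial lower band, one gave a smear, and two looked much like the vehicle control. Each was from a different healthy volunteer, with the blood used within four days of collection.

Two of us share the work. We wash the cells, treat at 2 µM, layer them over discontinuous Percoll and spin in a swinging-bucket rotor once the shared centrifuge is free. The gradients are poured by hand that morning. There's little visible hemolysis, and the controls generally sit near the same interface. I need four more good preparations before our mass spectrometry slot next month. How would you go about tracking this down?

I'd suspect the wait for the centrifuge first, because it leaves treatment time and temperature uncontrolled. Book it, treat for exactly 30 minutes at 37 °C in the saline below, wash in cold calcium-free saline with 1 mM EGTA, and spin straight away.

Blood age comes next, as storage alters ATP and cation gradients, so use it within 24 hours. Then compare how you each dose. Agree on 2% hematocrit in protein-free HEPES saline with 2 mM calcium and glucose, adding Yoda1 directly from single-use DMSO aliquots. Check whether either of you treats in RPMI/Albumax, where dehydration at 1 µM takes about 6 hours to show, probably because calcium is low. If you need that medium, check the timing at your 2 µM with 3, 6 and 24 hour samples. Steady controls make the gradients less likely, though overloading or clumping could explain the smear.

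Today, list the six runs by wait, blood age, operator and buffer. Then have both of you treat one fresh donation, spinning immediately or after your longest usual wait, on one batch of gradients. Include vehicle and 1 µM A23187, and repeat on day four. If A23187 gives a dense band and Yoda1 doesn't, try fresh stock at 5 to 10 µM. If both fail, check calcium and Percoll density. Blame donors only after that, and if necessary recall your three responders, reporting that selection.

For the real preparations, test a small aliquot before committing the batch. Remove white cells, wash out the Percoll and freeze ghosts with matched controls as you go. If the protocol changes much, replace the earlier three preparations too.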